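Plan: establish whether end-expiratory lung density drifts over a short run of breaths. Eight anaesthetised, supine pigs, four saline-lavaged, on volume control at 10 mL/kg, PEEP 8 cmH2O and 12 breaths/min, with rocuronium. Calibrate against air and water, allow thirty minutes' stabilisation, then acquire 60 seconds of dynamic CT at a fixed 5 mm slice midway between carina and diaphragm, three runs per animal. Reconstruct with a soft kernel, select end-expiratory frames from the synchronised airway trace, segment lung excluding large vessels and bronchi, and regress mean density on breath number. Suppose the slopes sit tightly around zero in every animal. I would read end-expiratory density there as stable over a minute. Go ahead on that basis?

Each run gives us about twelve end-expiratory images, and the question is whether anything could flatten a real trend across them. A fixed slice is the first suspect, because lung slides through the plane during breathing. That would matter if we compared inspiration with expiration, but we return to the same phase in a paralysed animal at fixed volume and PEEP, so we should see nearly the same tissue. If resting lung volume crept up or down, the resulting displacement would have to offset the density change almost exactly in all eight pigs to leave flat slopes.

Timing comes next. At twelve breaths a minute, each cycle lasts five seconds, leaving a fairly quiet late expiration for the airway trace to identify. Any blur from the reconstruction window should repeat from breath to breath. The heartbeat is not locked to ventilation and could add scatter or a slow apparent oscillation, but tight slopes across separate runs would argue that it contributes little.

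Calibration error and the soft kernel can bias absolute density, particularly near boundaries. Here we compare each slice with itself seconds later, so a constant offset drops out of the slope. Scanner drift is unlikely to mirror a biological trend in both healthy and lavaged lungs.

Segmentation deserves a thought, because a mask that drops collapsed tissue could understate derecruitment after lavage. However, the stated exclusions are large vessels and bronchi, and progressive collapse would usually also shift partly aerated tissue within the mask. Opposing regional changes could cancel in the mean, and slower changes could escape a one-minute window, but our claim covers only mean density at this level over that minute, after stabilisation.

We can go ahead as planned. If the slopes sit tightly around zero, I would be fairly confident that end-expiratory density there is stable over a minute, with little risk of meaningful hidden drift.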